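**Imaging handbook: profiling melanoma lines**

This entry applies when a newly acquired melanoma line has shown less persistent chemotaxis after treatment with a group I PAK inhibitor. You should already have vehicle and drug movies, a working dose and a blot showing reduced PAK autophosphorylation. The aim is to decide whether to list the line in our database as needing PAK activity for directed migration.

1. **Measure phospho-AKT/total AKT, spreading and cortactin rings with and without drug.** Score at least 100 cells per replicate. Inhibited PAK probably accumulates as a PI3K-activating scaffold in fibroblasts, but published findings are inconsistent, so each line needs checking.
2. **Proceed even if phospho-AKT decreases.** It does in some cancer lines, and local PIP3 patches remain possible.
3. **Pretreat for one hour with vehicle, PAK inhibitor, 10 µM LY294002 or both.** This is the key comparison, because a second kinase inhibitor or kinase-dead mutant could reproduce the same gain of function.
4. **Film each group with and without a gradient.** The difference in persistence (net displacement/path length over equal periods) isolates the cue's contribution. Record speed and alignment separately.
5. **Inspect LY294002 alone.** If the response disappears, enter "undetermined", since rescue cannot be assessed.
6. **Repeat step 1 and the PAK blot under co-treatment.** Interpretation requires that any excess signalling is suppressed and PAK is still inhibited.
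7. **Compare the combination with LY294002 alone.** Enter "requirement supported" for a lasting deficit, or "dispensable under PI3K inhibition" for full rescue. Note partial rescue, which suggests a PI3K contribution.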